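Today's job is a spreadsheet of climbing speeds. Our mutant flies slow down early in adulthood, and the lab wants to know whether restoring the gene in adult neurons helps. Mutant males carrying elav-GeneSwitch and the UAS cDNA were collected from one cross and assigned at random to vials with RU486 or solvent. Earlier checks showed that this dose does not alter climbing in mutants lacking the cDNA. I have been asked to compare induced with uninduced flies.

My first thought is that a driver insertion can act as a second mutation, worsening or easing the defect. That distorts a rescue estimate when the treated animals have the insertion and the baseline animals lack it. These males all share one genotype and were separated only by food, so the insertion cannot explain a gap between them. I can proceed as requested. I will average speeds within each vial, calculate induced minus uninduced, and give a confidence interval using vials as replicates. A clear increase will support rescue on induction.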